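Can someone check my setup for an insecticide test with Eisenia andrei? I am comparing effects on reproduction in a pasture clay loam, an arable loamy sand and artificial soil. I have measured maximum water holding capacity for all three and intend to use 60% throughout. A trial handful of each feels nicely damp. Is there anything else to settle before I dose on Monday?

Bring all three soils to the same matric potential, using your artificial soil at 55% of capacity as the reference. Expect about −40 hPa, or pF 1.6. Natural soils, even loamy sand, can need 65–80% to get there. At 60%, a fine soil can feel damp yet be near −1,600 hPa, so dryness alone could cut cocoon production.

Ideally, read the water contents from retention curves measured at test packing. Those will not be ready by Monday, so prepare spare vessels with the sand at 70% and the clay loam at 75%. Wait two days, read a tensiometer, and adjust until both match the reference. Oven-dry samples to find each gravimetric target.

Each vessel then needs dry mass × (target − present water content), counting your dosing solution. Mix the insecticide into barely moist soil and add the remaining water without stirring. Report the higher percentages.

The evidence for this target is limited, so compare your controls across soils. Toxicity may still differ severalfold, since organic carbon and pH also affect exposure.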